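# Snorkeling or seining to detect stream fish

In mostly clear, spring-influenced wadeable streams, snorkeling typically detects open-water minnows and smallmouth bass two to three times as often as a small seine. Seining alone therefore leaves more occupied sites mapped as empty.

In these streams, both methods detect fish less often at murkier sites, so a poorer view does not by itself make the net better. Snorkeling may stay ahead down to about 1 m visibility, though evidence there is thin. Judge any method against its alternative under the same conditions.

Mobile fish may dodge nets while staying visible. Alternatively, the gap may reflect the net's small size, or fish hiding when seining follows snorkeling.

The advantage holds for smallmouth bass, redspot chub and southern redbelly dace at summer baseflow, against a 1.5 × 3.0 m seine, though in some regions the methods can find chub and young bass about equally often. It narrows at sites averaging less than about 0.4 m deep, and is smaller and less certain for the bottom-dwelling least darter. Don't assume it for cryptic or cover-bound fish, or against larger seines. Relative labor costs aren't established.

## Procedure

1. Measure horizontal visibility with a Secchi disk, and snorkel when it exceeds 1 m.
2. Survey sites of 100–200 m between 0800 and 1800 hours with one or two observers, depending on channel width.
3. Move upstream at about 2 m per minute through all wadeable habitat. Where you cannot submerge a mask, walk slowly and scan the bed.
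4. With similar but unfamiliar streams or species, also seine some sites, especially the murkiest. Snorkeling first is a workable order.
5. To account for missed fish, one workable design is two visits per site per season. Fit an occupancy model with detection depending on species, region, method, clarity, depth, depth squared, velocity and temperature, letting species and habitat effects vary by method.

If your conclusions hinge on absences in unfamiliar conditions, use both methods twice at 10–15 likely occupied sites, several with 1–1.5 m visibility. Alternate the order and verify some identifications by capture. Raise the visibility cutoff if snorkeling wins only in clearer water. Keep the seine if it wins or finds fish that snorkeling misses.

## Choosing a method

Use capture when visibility is 1 m or less, the site is too shallow to snorkel, or you need tissue, weights, tags, vouchers or in-hand identification. If a seine has already caught the species, snorkeling adds nothing to a presence record. Otherwise, for conspicuous open-water fish in clear wadeable streams, start with snorkeling.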